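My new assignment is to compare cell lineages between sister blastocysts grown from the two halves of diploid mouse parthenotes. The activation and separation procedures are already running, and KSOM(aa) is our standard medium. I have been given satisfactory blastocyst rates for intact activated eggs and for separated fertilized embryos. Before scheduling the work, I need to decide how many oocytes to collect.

I must compare media on split parthenotes themselves before settling on any number. They can largely fail in a KSOM(aa) that serves both groups in my records, so those rates could leave me with hardly any complete pairs.

My first choice will be SAGE 1-Step, with CSC as a second single-step human IVF medium. I will distribute common activation batches to give each about 25 pairs, keep intact controls, and score blastocysts after 72 hours. Should only the halves do poorly, another medium comes before retraining my hands.

For N usable pairs, I then need N/(a × s × q × r) oocytes. I take a as the proportion reaching the diploid 2-cell stage, s as pair survival on splitting, q as the proportion of pairs making two blastocysts, and r as recovery through imaging. A small pilot is noisy, so I will use a lower confidence bound for q.

Nobody knows why the failure occurs, and commercial KSOM(aa) and low oxygen remain untested. Either would need its own pilot group.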